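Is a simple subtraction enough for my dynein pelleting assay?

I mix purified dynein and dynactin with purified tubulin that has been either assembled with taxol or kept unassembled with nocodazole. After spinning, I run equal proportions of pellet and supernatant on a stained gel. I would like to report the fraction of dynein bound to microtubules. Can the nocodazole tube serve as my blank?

Yes, use it as the blank. Calculate pellet/(pellet + supernatant) for dynein in each tube, then subtract the nocodazole value from the taxol value. Check that tubulin stayed soluble in the blank, and repeat with independent mixtures.

That subtraction becomes misleading when drug-treated cells are extracted on a dish, because nocodazole can recruit dynein to the retained nuclear envelope and so raise the background. Your tubes contain only purified proteins, with no nuclei to collect the motor. The blank therefore estimates ordinary aggregation and carry-over, just as you intend.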